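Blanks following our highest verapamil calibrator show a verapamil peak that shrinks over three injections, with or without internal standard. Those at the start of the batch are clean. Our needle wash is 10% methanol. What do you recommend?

This is carryover, most likely from the autosampler, because 10% methanol is too weak for a hydrophobic base like verapamil.

- Switch to equal parts acetonitrile, methanol, isopropanol and water with 0.5% formic acid. Prime thoroughly and wash for about 10 seconds before and after injection.
- If it persists, follow the top calibrator with a gradient without injecting or switching the valve. A peak implicates the column, so extend the 95% organic wash or cycle between high and low organic.
- If that run is clean but injected blanks aren't, clean or replace the needle seat, then the rotor seal.

Aim for a first blank below 20% of your lowest calibrator's response. Failing that, lower the top calibrator or add blanks after high samples, and reinject any low samples that followed high ones.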